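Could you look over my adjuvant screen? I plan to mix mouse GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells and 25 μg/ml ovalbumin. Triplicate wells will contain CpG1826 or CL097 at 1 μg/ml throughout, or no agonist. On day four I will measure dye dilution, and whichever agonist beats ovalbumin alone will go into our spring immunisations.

Both agonists stay in your wells, where they suppress OT-II proliferation. Expect almost no division, even with CpG, which boosts expansion in mice.

Split every condition into solvent, 40 μM L-NMMA to inhibit nitric oxide synthase, 10 μM indomethacin to inhibit cyclooxygenase, and both drugs. Compare each agonist with ovalbumin alone in the matching arm, since that baseline rises too. The pair restores the most division, though whether both pathways need blocking or L-NMMA is underdosed remains unsettled. Rescue can misrank adjuvants, so report all four arms and choose by OT-II expansion in immunised mice.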